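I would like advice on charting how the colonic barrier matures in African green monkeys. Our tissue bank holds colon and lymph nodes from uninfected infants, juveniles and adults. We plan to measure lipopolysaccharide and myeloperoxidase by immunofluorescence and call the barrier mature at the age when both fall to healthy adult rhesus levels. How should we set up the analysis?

Change the endpoint, because your animals may never reach it. Uninfected adult males in one captive green monkey population have colonic staining rivalling that of some chronically SIV-infected rhesus, with largely unbroken epithelium and almost clean axillary nodes. Whether youngsters share this pattern needs checking, so build a baseline for each age from your own bank. Alongside it, measure the percentage of epithelial length lacking claudin-3, and stain colon and axillary nodes for lipopolysaccharide core and E. coli. Chart these together, with your healthy adult green monkeys as the mature reference.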